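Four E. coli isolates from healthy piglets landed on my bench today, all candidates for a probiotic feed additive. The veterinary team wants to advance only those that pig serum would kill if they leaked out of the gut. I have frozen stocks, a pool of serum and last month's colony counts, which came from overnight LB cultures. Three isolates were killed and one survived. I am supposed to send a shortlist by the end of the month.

Those three have only passed as LB-grown cells. Prior growth in glucose minimal medium can turn killing into multiplication, and I cannot predict which isolates will switch. I'll grow each in both LB and M9 glucose, wash them, assay immediately, and shortlist on the highest three-hour CFU divided by starting CFU. Limited mouse evidence suggests that minimal medium better reflects the gut, but pigs may differ. Where feasible, I'll confirm using fresh fecal bacteria from animals colonized with one isolate, skipping any regrowth because it could erase their gut-adapted state.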